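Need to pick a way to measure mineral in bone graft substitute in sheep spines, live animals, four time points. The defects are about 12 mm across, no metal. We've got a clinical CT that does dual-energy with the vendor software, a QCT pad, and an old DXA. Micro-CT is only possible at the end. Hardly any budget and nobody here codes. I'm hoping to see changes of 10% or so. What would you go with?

I'd use ordinary single-energy CT with the QCT pad, then micro-CT at the end as a check. It needs no coding, and a 10% change in a 12 mm defect is realistic if you keep the scans consistent.

Scan at 120 kVp with a fixed 250 to 300 mAs, slices of about 0.6 mm and a standard kernel. Keep the table height and positioning the same, with the sheep anaesthetised and ventilation briefly paused. Put the pad under the spine every time, and reconstruct the smallest field that includes both. Make your first time point immediately after surgery, so each defect has its own baseline.

On the workstation or in the free 3D Slicer, place a cylinder about 8 mm across in the centre of the defect, clear of the walls and ends. Reuse it at each visit by aligning to the baseline scan. Plot the pad's known densities against its HU in a spreadsheet to convert your readings to mg/ml, and measure an untreated vertebra as a control.

Before committing, scan a few grafted defects in a butcher's spine, in a sheep-sized water tub, ten times with repositioning. The smallest detectable change in one defect is about 2.8 times the coefficient of variation, so aim for 3.5% or better. If you miss that, use group averages. Check too that the graft doesn't hit the usual 3071 HU ceiling, and use the extended scale if it does.

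Dual-energy is worth adding if you expect much fatty marrow to fill the defect, since fat makes single-energy readings low, but it is noisier and needs its own calibration. I'd skip DXA because overlying bone would swamp the defect.

Bear in mind that clinical CT measures graft and new bone together, so a flat result could hide one replacing the other. Keep the specimens for histology after micro-CT, and scan some unimplanted graft for reference.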